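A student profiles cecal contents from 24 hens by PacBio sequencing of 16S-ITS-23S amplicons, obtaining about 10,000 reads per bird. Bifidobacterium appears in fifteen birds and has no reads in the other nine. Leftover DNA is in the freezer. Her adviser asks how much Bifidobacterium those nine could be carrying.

**1. Most people would calculate 3/N, giving a 95% ceiling of 0.03%. What does that assume?**

It assumes the genus is recovered as efficiently as its neighbors. The actual ceiling is about 3/(N × r), and relative recovery, r, can approach zero. A genus making up a tenth of the community can yield nothing.

**2. Don't the fifteen positive hens establish good recovery?**

No. This workflow can detect a genus in one sample and miss it where it is plentiful in another. Experience differs between labs, so she should check hers with a mock community of poultry strains, which validates only those strains.

**3. How can she get a defensible number?**

She should search the unfiltered reads and unassigned variants, then test the same DNA by genus-specific and total bacterial qPCR, with known positives and extraction blanks. Signal clearly above the blanks means a false negative. Otherwise, the ceiling is the validated qPCR detection limit as a share of 16S copies. Until then, she should report "not detected," without a percentage.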